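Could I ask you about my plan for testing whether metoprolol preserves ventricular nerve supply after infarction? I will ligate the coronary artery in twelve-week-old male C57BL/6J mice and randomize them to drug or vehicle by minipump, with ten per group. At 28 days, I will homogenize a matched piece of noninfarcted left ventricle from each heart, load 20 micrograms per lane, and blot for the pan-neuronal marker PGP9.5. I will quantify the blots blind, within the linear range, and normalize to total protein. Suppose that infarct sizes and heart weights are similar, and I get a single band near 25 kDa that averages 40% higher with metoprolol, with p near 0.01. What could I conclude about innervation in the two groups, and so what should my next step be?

The tempting reading is that metoprolol preserved nerve fibers. Randomization, blinding and linear quantification make a measurement artifact unlikely, and a single band of the right size supports antibody specificity. Similar infarcts argue against unequal injury, while similar heart weights make dilution of nerve protein by hypertrophy an unlikely source of a 40% difference. Matched sampling limits regional variation.

The harder issue is that a homogenate reports both how much nerve is present and how much PGP9.5 each fiber contains. PGP9.5 is UCHL1, a regulated enzyme of ubiquitin metabolism, so the same fibers could carry more of it. Nor is it reliably confined to neurons in injured tissue, since stressed cardiomyocytes and activated fibroblasts can express it. Nerves make up so little of the ventricle that modest expression in these abundant cells could move the whole band. Sampling outside the infarct reduces this risk, but the surviving ventricle also remodels. Metoprolol might be expected to lower such stress-related expression, yet nothing measured here establishes the direction.

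Even a true excess of fibers could reflect sprouting rather than preservation, and two infarcted groups cannot show whether any nerves were lost.

The result would therefore support, with reasonable confidence, more PGP9.5 per unit protein in the sampled region, while leaving innervation undetermined. Greater fiber density is plausible, but far from assured.

The next step should be blinded measurement of fiber density in sections at defined distances from the scar, costaining PGP9.5 with tyrosine hydroxylase and a myocyte marker to establish which cells carry the signal. Reserve tissue for fixation before homogenizing, and add sham-operated mice. Fiber loss with vehicle that is lessened by metoprolol would support preservation, whereas unchanged density with brighter axons or non-neuronal staining would indicate altered expression.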